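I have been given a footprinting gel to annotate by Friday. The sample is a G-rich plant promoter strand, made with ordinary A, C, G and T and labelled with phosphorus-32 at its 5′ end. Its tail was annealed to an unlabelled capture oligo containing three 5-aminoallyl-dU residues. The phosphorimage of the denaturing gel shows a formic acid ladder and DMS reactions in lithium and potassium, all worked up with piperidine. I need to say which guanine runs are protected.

Does the aminoallyl-dU affect my counting? It would if it were in the labelled strand, because it cleaves in both reactions and adds bands where thymine leaves gaps. Here it is confined to the capture oligo, whose fragments carry no label and will not appear on the image. Everything I can see comes from unmodified DNA.

I will therefore read the ladder as A+G and the DMS lanes as G. After subtracting background and normalising to lane totals, I will score each guanine as 1 − (potassium intensity / lithium intensity).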